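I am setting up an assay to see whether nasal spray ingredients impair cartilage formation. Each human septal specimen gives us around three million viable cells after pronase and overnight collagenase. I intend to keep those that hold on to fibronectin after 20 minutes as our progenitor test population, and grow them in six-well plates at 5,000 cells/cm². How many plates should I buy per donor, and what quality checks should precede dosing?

The natural first move is to borrow the articular attachment rate of 10% and prepare about seven wells. With septal tissue, you could need five times that many or more. Around half the cells can attach, because fibronectin binding is not confined to progenitors. That also means you cannot describe a response in these cultures as progenitor toxicity.

1. Budget for 0.55 times the viable input, with a range of 35–70%. You should expect about 1.65 million cells and be ready for 2.1 million.
2. Divide by your seeding density to get 330–420 cm². At 9.6 cm² per well, the larger figure needs 44 wells, so buy eight plates.
3. Pool the supernatant and rinses, count them, and subtract from the input. Cells lost in handling will appear to have attached, so verify the answer by microscopy.
4. Buy extra plates for the unattached cells and an unsorted aliquot, and keep all three at matching passages.
5. Stain for CD44 and CD90 on isolation day and after expansion. Culture makes most cells positive regardless of selection, so positivity cannot qualify a batch as progenitors.
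6. Differentiate each population towards bone, fat and cartilage, since it is unsettled whether unattached cells can form all three.
7. Before dosing, compare growth, then glycosaminoglycan content and matrix staining after 21 days in alginate. Expect no clear gain over unsorted cells. Include collagens I and II, for which the evidence is inconsistent.

If the assay only needs cells that make cartilage, use the unsorted digest unless your comparison favours selection. If it must address progenitors, clone at low density and confirm sustained proliferation.

This guidance rests on limited evidence, and other laboratories report mixed results. Check yield and performance in several donors before fixing your assay protocol.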